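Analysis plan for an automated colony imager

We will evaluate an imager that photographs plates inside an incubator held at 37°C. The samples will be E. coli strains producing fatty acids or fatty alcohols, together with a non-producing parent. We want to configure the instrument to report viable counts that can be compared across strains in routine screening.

The primary outcome will be each plate's count once new colonies have ceased to appear. Agreement with a manual overnight count will not suffice, because both readings would miss colonies that emerge later.

Some fatty acid producers reportedly need about five days, compared with two nights for a close relative. Those times apply to antibiotic-free LB moved to room temperature after one night, so we will determine our own endpoint for constant 37°C and for the alcohol producers.

Plates will be protected from drying and imaged daily, with blanks to detect contamination. We will track colonies by position and compare cumulative counts on days one, two and five, extending the run wherever they are still growing in number.

Viability will be final colony-forming units per mL divided by flow cytometry events per mL. Appearance time will be reported separately, since a slow producer need not be a poor survivor.

We will approve an overnight setting only if later images add almost nothing for every strain. Otherwise, we will set the imager to read when the slowest strain's count has flattened.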